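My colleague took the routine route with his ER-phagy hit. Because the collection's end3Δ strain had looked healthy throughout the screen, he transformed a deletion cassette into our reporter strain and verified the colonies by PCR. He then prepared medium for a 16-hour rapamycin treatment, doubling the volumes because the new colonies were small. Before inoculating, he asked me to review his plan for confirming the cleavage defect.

Healthy stocks of sickly mutants arise when passaging selects suppressors, which can spare the screened defect. His small colonies suggest this, though no suppressor has been identified. He should expect extensive overnight death, which confounds cleavage at any volume, and check heat sensitivity and viability first. I recommend degron-tagging End3 and Pan1, applying 250 µM auxin for 90 minutes, and verifying their loss before adding 200 ng/mL rapamycin. He can then compare Atg11 colocalization with Atg40 at zero and three hours, with solvent and untagged controls, leaving overnight degradation to the milder myo5Δ.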